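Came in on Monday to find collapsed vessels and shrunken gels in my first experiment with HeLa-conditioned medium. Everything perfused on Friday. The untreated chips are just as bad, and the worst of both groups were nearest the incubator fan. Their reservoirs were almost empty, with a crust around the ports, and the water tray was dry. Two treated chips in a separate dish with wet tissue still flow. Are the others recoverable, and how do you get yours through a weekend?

The collapsed chips are very unlikely to recover, so I'd reseed. They dried out, and shrunken gels rarely reattach, while the concentrated salts will have damaged the cells. The dry tray, fan pattern and equally bad controls all point to evaporation, with no reason to blame the HeLa medium. Feed the two survivors and use them for practice, as they no longer have controls.

For weekends, the wet tissue dish is the method to copy. Put the chips in a lidded dish or loosely closed box with sterile wet tissue or a small open dish of sterile water, away from the fan. Don't seal it, since the medium needs CO2. Refill the incubator tray every Friday, and check it midweek too.

Feed as late as you can on Friday and early on Monday, filling the reservoirs as far as your height difference allows. If they hold only 100 µl or so, fit cut pipette tips or syringe barrels to take 0.5 to 1 ml. Gravity flow will stop well before Monday, so if your vessels depend on it, use a rocker or arrange one weekend feed.

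Before the next real run, leave a spare medium-filled chip in the box over a weekend and weigh it before and after. If it loses more than about 5% of its liquid, add more water surface or use a better-fitting lid.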